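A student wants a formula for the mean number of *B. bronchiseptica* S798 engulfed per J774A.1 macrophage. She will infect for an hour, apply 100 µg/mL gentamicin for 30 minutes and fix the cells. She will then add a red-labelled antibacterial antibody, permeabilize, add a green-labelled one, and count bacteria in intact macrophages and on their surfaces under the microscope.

Antibodies cannot cross intact membranes, so red marks external bacteria, while green, added after permeabilization, marks all bacteria. Green minus red therefore counts those inside.

Colony counting would instead require killing everything outside, since recovery is only about 0.01% and stray survivors would score as internal. That calls for titrating gentamicin, with about 1 mg/mL as the unconfirmed expectation for 30 minutes. Here, external bacteria stain red whether alive or dead, so survival never enters the calculation. She should keep her dose and report (green − red) ÷ macrophages counted.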